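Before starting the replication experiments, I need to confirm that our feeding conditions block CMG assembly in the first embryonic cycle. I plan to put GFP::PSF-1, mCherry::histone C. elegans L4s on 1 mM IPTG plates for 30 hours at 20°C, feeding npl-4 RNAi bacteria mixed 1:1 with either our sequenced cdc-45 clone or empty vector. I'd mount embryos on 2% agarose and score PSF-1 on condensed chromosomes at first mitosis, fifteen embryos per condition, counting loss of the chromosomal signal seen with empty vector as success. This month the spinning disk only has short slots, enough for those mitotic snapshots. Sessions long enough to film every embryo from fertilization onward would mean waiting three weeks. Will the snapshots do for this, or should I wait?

CMG normally leaves chromatin when replication terminates, so an ordinary mitotic embryo would lack chromosomal PSF-1 whether or not assembly had occurred. Here, however, NPL-4 depletion blocks CDC-48-dependent unloading, including the mitotic backup route. Helicases assembled during S phase remain on the condensed chromosomes, making the snapshot a cumulative record of assembly.

A false success could arise if mixing bacteria weakened npl-4 RNAi enough to restore unloading. Both conditions receive the same 50% share, though, and success requires a signal in the empty vector control, so inadequate dosing would reveal itself. Competition from a second double-stranded RNA is not perfectly matched by empty vector, but it would have to restore nearly complete unloading across the embryos to mimic a block, and nothing stated suggests that. Loss of CDC-45 can also disturb condensation, but mCherry::histone locates the chromatin independently of PSF-1.

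Sensitivity sets the other limit. If the control signal were, for illustration, five times the detection threshold, its disappearance would indicate a reduction of at least 80%, leaving some residual assembly possible. Filming would justify the wait only if it detected that remainder better. During S phase, only some helicases are present at any moment, on dispersed chromatin amid soluble nuclear PSF-1. At mitosis, the retained complexes are concentrated in a small volume, and the soluble pool disperses after envelope breakdown. Movies would add timing information, along with bleaching, without an evident gain in sensitivity.

Fifteen embryos per condition is ample for a contrast between mostly positive and mostly negative. Loss in all fifteen would put the escape rate below about 18% at 95% confidence, assuming independent embryos, and filming the same number would not tighten that bound.

The snapshots will do, with high confidence, for confirming that these feeding conditions strongly inhibit CMG assembly. Use this month's short slots and proceed as planned.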